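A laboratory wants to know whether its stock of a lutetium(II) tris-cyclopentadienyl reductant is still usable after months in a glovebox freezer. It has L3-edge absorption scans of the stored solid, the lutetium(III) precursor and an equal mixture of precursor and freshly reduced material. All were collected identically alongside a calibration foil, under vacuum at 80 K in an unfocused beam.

Judge the stock by whether its second derivative lacks the precursor's minimum about 2–3 eV below the main peak. The reasoning starts with how the edge forms.

The peak comes from exciting 2p electrons into empty 5d levels. Lutetium's 4f shell is already full, so reduction adds a diffuse 5d electron. This lowers the peak by only about 2 eV, compared with 7–8 eV for a 4f electron, making position alone weak evidence.

Reduction also removes a faint rising-edge shoulder. Its transition may move under the peak once the orbital is occupied, although that explanation is tentative. A shoulder is a local downward bend, so it produces a minimum in d²μ/dE².

Therefore, differentiate all normalized spectra twice, using one grid and the lightest common smoothing that reproduces the precursor's feature. Differentiation is linear, so a precursor fraction x gives μ″ = xμ″(III) + (1 − x)μ″(II), and the mixture should show a weakened minimum. If it does, absence in the stock at comparable noise indicates predominantly Lu(II). This remains qualitative, and decomposition products may lack the shoulder, so confirm the lower peak position too.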